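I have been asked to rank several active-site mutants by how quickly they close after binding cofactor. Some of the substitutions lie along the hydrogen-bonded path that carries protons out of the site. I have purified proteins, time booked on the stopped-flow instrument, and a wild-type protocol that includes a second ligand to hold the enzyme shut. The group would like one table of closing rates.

Above all, I need to measure each protein with traps that differ in chemistry. If closure comes before the trap binds, its rate constants cannot depend on which trap I choose. I want one that deprotonates and forms an adduct, one that only deprotonates, and one that arrives already ionized.

Simply saturating the inherited ligand could rank my mutants by proton transfer. Concentration speeds up binding but leaves any subsequent first-order reaction untouched, and these substitutions could slow exactly that reaction.

I will therefore push enzyme against cofactor plus each trap, vary both concentrations, and watch tryptophan emission at 320–340 nm with excitation at 295 nm. Wild type gets the same series. Wherever the limiting rates agree, the old protocol will do. Wherever just one collapses relative to wild type, I will suspect that ligand's chemistry.

For the table, I will fit the fastest trap's curves together by numerical integration, letting each enzyme species have its own brightness. I will label the constants as model-dependent, because my best trap could still be partly limiting.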